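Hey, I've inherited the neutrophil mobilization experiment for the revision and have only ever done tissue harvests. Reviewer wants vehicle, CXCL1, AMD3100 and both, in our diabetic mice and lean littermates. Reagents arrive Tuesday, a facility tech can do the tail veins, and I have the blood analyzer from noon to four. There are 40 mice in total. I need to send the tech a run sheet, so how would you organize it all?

I'd run five blocks of eight, each containing one mouse per genotype and treatment in random order. Do one block on Wednesday to check tolerability, then two each on Thursday and Friday.

Unless your lab has established doses, give AMD3100 at 5 mg/kg subcutaneously at time zero, CXCL1 at 1 µg in 100 µl intravenously at 60 minutes, and bleed at 90. Everyone gets both injections, with vehicle as appropriate. Tell the tech never to premix them or inject back to back, because doses tolerated separately can kill rapidly together. The gap keeps restraint and the chemokine bolus away from peak AMD3100 levels.

Space mice four minutes apart. For the first block, you inject from 11:00, the tech does tail veins from 12:00, and you bleed from 12:30. The second runs an hour behind. List ID, weight, coded syringes, volumes, planned and actual times, and injection quality on the sheet.

Tolerance of the pair varies between labs, so check it on Wednesday. Watch the first combination mouse for 30 minutes before dosing the second, and stop and call the vet for collapse or labored breathing. If your diabetics are obese, agree on their AMD3100 dose beforehand, since dosing by weight can overexpose them.

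Ask the tech to cover or teach the bleeds, allowing extra time. Collect about 50 µl from the facial vein into EDTA, mix immediately and keep at room temperature. Avoid fasting or changing cages that morning, because stress shifts neutrophil counts.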